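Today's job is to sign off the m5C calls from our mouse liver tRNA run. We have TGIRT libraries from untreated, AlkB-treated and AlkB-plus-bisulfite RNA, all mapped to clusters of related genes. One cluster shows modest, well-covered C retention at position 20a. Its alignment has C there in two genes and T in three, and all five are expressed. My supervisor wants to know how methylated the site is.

First I must split the reads by gene, using differences outside 20a, and see which genes supply the Cs. A modified uridine there, probably acp3U, can survive AlkB and read as C after TGIRT, so the T genes could generate the whole signal. Correcting for dilution would then magnify an artefact. In the AlkB-only library, I will multiply their transcript share by their C-read rate to estimate this background. Unless bisulfite retention clearly exceeds it, or persists in independently assigned C-gene reads, I will not report methylation.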